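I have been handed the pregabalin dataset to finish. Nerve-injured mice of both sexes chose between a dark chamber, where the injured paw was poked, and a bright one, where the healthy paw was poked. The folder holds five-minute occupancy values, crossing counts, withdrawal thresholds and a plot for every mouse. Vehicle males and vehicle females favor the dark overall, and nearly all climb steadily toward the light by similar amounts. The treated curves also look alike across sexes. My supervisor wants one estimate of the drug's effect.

What counts most here is a direct comparison of drug and vehicle on how far each mouse moved toward the light. I will take final-bin minus opening-bin percentage for every animal and estimate the treatment difference with a confidence interval.

Is there any reason to keep the sexes apart? There would be if the controls of one sex had never learned to leave the dark. The drug would then have no avoidance to reduce in that sex, and including it would dilute the estimate, even with matching session totals. But these plots already show the change over time in each sex, and both control groups rise together. The treated groups agree too, so a combined estimate is appropriate.

I will go ahead and pool, keeping sex in the usual repeated-measures model with treatment, bin and their interactions. A smaller rise under pregabalin would mean less avoidance. As always, I will look at crossings for sedation and at thresholds for sensory relief before wording the conclusion. My supervisor can have the single number.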